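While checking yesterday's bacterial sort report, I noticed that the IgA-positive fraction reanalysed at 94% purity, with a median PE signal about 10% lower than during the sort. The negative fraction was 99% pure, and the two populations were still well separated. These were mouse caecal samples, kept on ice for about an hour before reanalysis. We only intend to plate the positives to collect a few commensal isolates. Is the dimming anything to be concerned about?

No, a 10% drop is normal on reanalysis. A little antibody dissociation and some bleaching of PE during the first laser pass can easily account for it. With well separated populations and purities of 94% and 99%, this was a good sort, and the dimming says nothing about viability.

Go ahead and plate as soon as you can, since storage and oxygen exposure will cost you anaerobes. Spread a few tenfold dilutions on prereduced rich medium, such as YCFA or supplemented Brucella blood agar, and incubate anaerobically at 37°C. Pick different colony types at two to three days, then look again at a week for slow growers. The occasional colony will come from an uncoated cell, so confirm IgA binding if that becomes important for a particular isolate.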